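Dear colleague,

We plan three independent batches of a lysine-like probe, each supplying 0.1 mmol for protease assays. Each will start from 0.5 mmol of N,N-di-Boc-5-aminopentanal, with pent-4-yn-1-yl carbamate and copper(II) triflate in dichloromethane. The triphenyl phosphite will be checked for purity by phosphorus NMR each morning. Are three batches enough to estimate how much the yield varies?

Reply:

Degraded phosphite is the usual worry, but your daily check covers that. What concerns me is that every batch exposes acid-cleavable protection to an acidic promoter. If that uncovers a group able to attack its own molecule, the loss recurs each time, and replication cannot average it away.

Your catalyst possibly removes one Boc, allowing the aminopentanal to cyclise. In any event, double Boc protection gives 5% or less here, or at most 0.025 mmol per batch. You would be measuring scatter in a failed reaction.

Three batches will give a rough estimate, but make them from 5-azidopentanal, which condenses in about 60–70%. Remove inorganic azide first, use a shield, and never distil it. Your copper conditions match triphenyl phosphite, so run them for 16 hours. Release the amine with polymer-supported triphenylphosphine in wet THF for about 72 hours. Pilot that reduction first, because it must give at least a third for your scale to suffice.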